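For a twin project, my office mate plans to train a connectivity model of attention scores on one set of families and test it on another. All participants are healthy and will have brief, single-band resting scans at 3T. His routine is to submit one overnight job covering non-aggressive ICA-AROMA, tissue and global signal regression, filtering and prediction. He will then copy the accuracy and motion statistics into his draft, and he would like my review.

Keeping families together is sound, but one overnight job gives only one of the answers this pipeline produces. With brief single-band resting data, ICA-AROMA settles on different components from different initial values. The cohort's motion statistics and prediction accuracy shift as a result, and recruiting twins does nothing to prevent it. Leaving out DiCER avoids one step that widens the spread, although his global signal regression also increases the variability of distance dependence. Recording a seed would make his numbers repeatable while leaving their spread hidden.

He should retain the same preprocessed images, exclusions and family split throughout, and turn the job into about ten jobs with different ICA starts. Each must perform its own regressions, filtering, connectivity estimation, training and testing. Each should also correlate every edge with participants' mean framewise displacement and return mean QC-FC and its distance dependence.

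I recommend accepting the roughly tenfold computing cost and replacing every single figure in the draft with the mean, lowest and highest values from those jobs.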